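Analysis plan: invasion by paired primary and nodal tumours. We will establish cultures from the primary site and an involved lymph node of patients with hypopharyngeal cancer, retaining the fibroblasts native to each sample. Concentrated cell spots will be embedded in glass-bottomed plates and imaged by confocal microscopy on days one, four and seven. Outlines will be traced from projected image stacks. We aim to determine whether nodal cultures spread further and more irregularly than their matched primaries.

All analysed wells will contain Matrigel only, at 4 mg/mL. We will omit the customary collagen I because fibroblast traction can shrink and break such gels within approximately five days. Differences in fibroblast content between sites could then masquerade as differences in invasion. Invasion will instead be induced with a 1:1 mixture of complete Endothelial Cell Growth Medium 2 and cancer-associated fibroblast-conditioned medium, drawn from a single filtered pool stored at −80°C.

As this formulation has little validation across patients, each culture must first hold its gel for seven days in a pilot. Wells showing retraction or fibroblast spreading on the glass will be flagged, excluded from shape analysis and tallied by site.

The outcomes will be change in projected area and day-seven complexity, defined as perimeter²/(4π × area). We will average replicate wells and compare sites within each patient. Endpoint E-cadherin and vimentin staining will establish whether both populations persisted, with double-positive cells scored separately from fibroblasts. Any extension beyond one week will require a new stability check.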